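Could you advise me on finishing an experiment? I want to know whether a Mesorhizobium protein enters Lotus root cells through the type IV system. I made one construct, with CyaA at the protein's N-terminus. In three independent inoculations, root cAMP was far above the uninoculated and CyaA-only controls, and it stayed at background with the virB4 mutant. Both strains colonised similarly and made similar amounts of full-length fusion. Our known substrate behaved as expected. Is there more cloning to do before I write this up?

You can write it up with the construct you have. Reporter placement becomes a concern when a fusion gives no signal, because CyaA at one end can block delivery of a real substrate, however well it is expressed. Such a result stays inconclusive until the opposite fusion is tested. Your fusion raised cAMP reproducibly, and the rise required virB4, so this placement evidently permits transfer. A negative from the reverse construct would not overturn that.

I would finish as follows.

1. Plot cAMP for each independent inoculation, normalised in the same way throughout, with wild type and mutant side by side.
2. Show the uninoculated roots, CyaA alone and the known substrate on that figure, so readers can see your background and that the assay worked.
3. Include the blot and colonisation data, which argue against the mutant simply supplying less protein.
4. State the fusion orientation and the harvest time.

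Conclude that the data support type IV-dependent delivery into root cells. Leave the location of the signal open, since you have not mapped it.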